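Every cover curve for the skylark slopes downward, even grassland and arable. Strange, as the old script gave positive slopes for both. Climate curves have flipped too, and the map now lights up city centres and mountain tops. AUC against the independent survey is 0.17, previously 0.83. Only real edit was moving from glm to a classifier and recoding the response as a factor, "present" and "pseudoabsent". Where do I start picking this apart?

I'm almost certainly predicting the probability of pseudoabsence. Everything has reversed, and 0.17 is exactly 1 minus 0.83. R orders factor levels alphabetically, so "present" comes first, and taking the second probability column gives me "pseudoabsent".

I'll check levels() on the response and the column names of the predicted probabilities, then select "present" by name for the map, curves and AUC. Known skylark sites should then score high, and AUC should return to about 0.83. If the columns are right, I'll cross-tabulate the factor against the old 0/1 response in case I swapped the labels, which would need a refit.

It's worth setting the positive class explicitly in each function, since glm models the second level while caret and yardstick treat the first as the event by default.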